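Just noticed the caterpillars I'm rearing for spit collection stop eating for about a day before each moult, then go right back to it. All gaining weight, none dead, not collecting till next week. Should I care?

No, that's normal. Caterpillars stop feeding before each moult while they form a new cuticle and loosen the old head capsule, and steady weight gain with no deaths says yours are doing well. Avoid handling them during the pause, since pulling them off their footing can spoil the moult.

It only matters for timing next week's collection, because larvae close to a moult have fairly empty guts and give little spit. Pick ones that are a day or two into a late instar and feeding hard, ideally on the plant species you'll be treating.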